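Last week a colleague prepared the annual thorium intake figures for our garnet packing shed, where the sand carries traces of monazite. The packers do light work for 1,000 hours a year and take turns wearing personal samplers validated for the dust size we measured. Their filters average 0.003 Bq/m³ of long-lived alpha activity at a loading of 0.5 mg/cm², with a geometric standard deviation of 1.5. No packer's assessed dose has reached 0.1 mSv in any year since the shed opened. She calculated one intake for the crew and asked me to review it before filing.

Her approach is right for this shed.

Crew averages can understate intake when samplers miss coarse dust, when one person's work is dustier than the rest, or when people breathe harder than assumed. For heavily exposed workers, the intake implied by urine or lung measurements can be several times the recorded figure. That calls for an independent check when annual doses approach 5–6 mSv, an abnormal intake is suspected, or long service has built up a measurable burden. Here, doses have always been below 0.1 mSv, so even a fourfold error would leave them small.

I went through the calculation as follows.

1. The sampler suits the measured particle size, so its results can be used.
2. The percentage of alpha activity hidden by dust on the filter is about 30.3L − 4.90L² + 0.283L³, where L is the loading in mg/cm². At 0.5, the loss is 14%. Dividing 0.003 by 0.86 gives 0.0035 Bq/m³.
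3. The arithmetic mean is the right average for intake. The geometric standard deviation is well below 2.5, the value that would prompt a review of the grouping.
4. Light work corresponds to 1.2 m³/h. Multiplying 0.0035 by 1.2 and by 1,000 hours gives 4.2 Bq of alpha activity a year.
5. With the decay chain in equilibrium, dividing by six gives 0.7 Bq of thorium-232 a year, or about 0.002 Bq/day.

Urine testing would add nothing. Inhaling 1 Bq/day for several years produces roughly 0.2 mBq/day in urine, so these packers would excrete about 0.0004 mBq/day from their work. That is below the mass spectrometry detection limit of 0.002–0.01 mBq/day, even before dietary thorium is considered. Their lung burdens would be hundreds of times too small to count.

She should file 0.7 Bq per packer, with no extra multiplier, and continue routine air sampling.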